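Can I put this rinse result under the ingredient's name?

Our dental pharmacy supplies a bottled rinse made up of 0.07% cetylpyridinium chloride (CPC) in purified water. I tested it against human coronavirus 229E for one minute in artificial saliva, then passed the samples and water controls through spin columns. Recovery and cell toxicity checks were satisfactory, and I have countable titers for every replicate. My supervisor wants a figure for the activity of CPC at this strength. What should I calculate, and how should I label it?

Best answer: Calculate log10(control titer / treated titer) for each replicate, and report the mean and spread as the activity of CPC under your conditions.

Crediting a product's performance to its active goes wrong when other ingredients change how that active behaves. In commercial mouthwashes, for example, the preservative benzoate can weaken CPC, so the product may make the compound look much less potent than it is. In that case you would need to test CPC separately and add the other ingredients back.

Your rinse consists of CPC and purified water. You have therefore already tested the active alone, and there is nothing to add back. Your water control is also the correct vehicle control, and it went through the same columns. Because the titers were countable and the recovery and toxicity checks passed, you can give an ordinary estimate of the reduction.

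State the virus, the final CPC concentration after mixing, the saliva composition and the one-minute exposure alongside it. How long the effect lasts in a person's mouth would require clinical testing.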